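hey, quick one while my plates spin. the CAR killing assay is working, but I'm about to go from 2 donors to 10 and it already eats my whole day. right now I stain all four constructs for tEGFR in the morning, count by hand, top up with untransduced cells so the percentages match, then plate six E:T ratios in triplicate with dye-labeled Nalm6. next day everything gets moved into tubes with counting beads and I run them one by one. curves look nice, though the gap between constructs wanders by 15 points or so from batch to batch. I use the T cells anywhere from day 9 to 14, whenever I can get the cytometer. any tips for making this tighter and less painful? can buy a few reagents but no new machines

I'd switch to luciferase-expressing Nalm6, provided you can borrow a plate reader with luminescence. Plate 10,000 to 20,000 targets per well in white plates, add D-luciferin to 150 µg/mL the next day, and read after ten minutes. Include targets alone and detergent-killed targets on each plate, and run it alongside flow once to check agreement.

That also lets you fix T cell age, my top suspect for the wandering gap. Pick one day, say day 10, or freeze everything then and thaw three or four donors at a time with an overnight rest. Keep each donor's constructs together and include a frozen reference batch in every run, since some of that spread may be real donor variation.

Keep the tEGFR matching, but stain in a plate the afternoon before. Equal tEGFR doesn't guarantee equal CAR, so if you haven't already, check once before scaling up that all four express comparably, by direct CAR stain or, failing that, a CD3 zeta western blot. Drop to four ratios covering the steep part of the curve, dilute with a multichannel, and use duplicates if your triplicates agree. Compare area under the curve within each donor, with their untransduced cells as background.

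If there's no reader, stay with flow but add beads and viability dye in the plate, then use cluster tubes or a plate loader if available. Frozen cells let you plan around bookings. Either way, split the Nalm6 the day before so they're always in log phase.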